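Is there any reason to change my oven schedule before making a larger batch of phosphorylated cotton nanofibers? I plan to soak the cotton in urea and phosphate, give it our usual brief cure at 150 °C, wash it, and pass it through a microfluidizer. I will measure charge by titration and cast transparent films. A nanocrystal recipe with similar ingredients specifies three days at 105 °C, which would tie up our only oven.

Whatever a urea/phosphate cure leaves in unwashed cotton travels with it into the next step. When that step is HCl gas hydrolysis, a shortened cure leads to almost immediate, permanent blackening at room temperature. This is known for cotton with urea, phosphoric acid and monosodium phosphate, and 72 hours at 105 °C is a workable way to prevent it.

Your cotton goes from the oven to a wash and then to a microfluidizer. It never encounters HCl gas, so that blackening gives you no reason to heat it longer.

Impregnate the cotton as usual, spread it to your normal layer thickness, and cure it at 150 °C for your normal time with the fumes vented. Wash out the soluble reagents and byproducts, and make any pH adjustment that your procedure calls for. Take a portion for charge titration, dilute the rest to your working consistency, and fibrillate it with your usual number of passes before casting the films.

Keep your short cure and make the larger batch.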